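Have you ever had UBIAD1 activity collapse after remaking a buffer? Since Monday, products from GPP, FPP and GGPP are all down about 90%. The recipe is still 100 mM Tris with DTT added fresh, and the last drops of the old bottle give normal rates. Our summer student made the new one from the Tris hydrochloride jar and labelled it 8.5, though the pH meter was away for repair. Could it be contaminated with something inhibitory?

Wrong pH is much likelier than contamination. Unadjusted Tris hydrochloride comes out around pH 4.5 to 5, which would suppress activity with all three donors. Spot both buffers on pH paper, and ask whether any base was added.

For a litre of 100 mM at pH 8.5 and 25 °C, dissolve 8.72 g Tris base and 4.42 g Tris hydrochloride, which needs no meter. Remaking is better than rescuing it with NaOH, which adds about 70 mM salt. Add fresh DTT and test alongside any remaining old buffer.

If the suspect bottle really is 8.5, check the weighing, then remake with fresh water and clean glassware. Omitted magnesium fits poorly, since in microsomes the GGPP reaction generally needs none added. Preparations vary, though, so test adding it back if the old bottle contained any. Repeat the assays run since Monday, and retest any microsomes prepared in the suspect buffer.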